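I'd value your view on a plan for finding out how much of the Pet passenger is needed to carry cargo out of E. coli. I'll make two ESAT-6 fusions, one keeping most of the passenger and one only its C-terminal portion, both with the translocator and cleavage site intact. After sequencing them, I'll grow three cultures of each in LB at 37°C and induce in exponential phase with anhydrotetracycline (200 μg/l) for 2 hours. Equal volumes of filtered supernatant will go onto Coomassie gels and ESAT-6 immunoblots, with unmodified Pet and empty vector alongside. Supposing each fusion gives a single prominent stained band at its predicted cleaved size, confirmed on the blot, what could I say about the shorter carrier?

Pet crosses the inner membrane through Sec, then its translocator helps move the passenger across the outer membrane, where cleavage releases it. An ESAT-6-positive band of the cleaved size in filtered medium is what that route should produce. Could lysis have put it there? Enough lysis to give a prominent Coomassie band would also fill the lane with cellular proteins, and you'd have just one dominant band.

So I'd say the shorter carrier is sufficient to secrete and release ESAT-6, and the deleted part of the passenger is dispensable for this cargo under your conditions. Finding the minimum would take further truncations, but you would have a working, smaller carrier.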